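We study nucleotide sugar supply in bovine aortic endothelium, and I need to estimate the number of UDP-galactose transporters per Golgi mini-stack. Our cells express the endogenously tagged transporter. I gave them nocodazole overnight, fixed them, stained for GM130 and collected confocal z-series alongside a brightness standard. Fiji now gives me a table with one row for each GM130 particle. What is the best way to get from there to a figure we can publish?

First work out how many stacks each row represents. Nocodazole can leave mini-stacks in apparently stable twos, which make up around half the particles in human endothelium. At that proportion, 100 rows would represent 150 stacks, and the row average would overstate transporters per stack by about 50%.

1. Deconvolve the images and segment GM130 again without splitting touching pairs. Export each particle's long axis and background-subtracted transporter intensity.
2. Divide each length by the length of one stack and round to the nearest whole number, with a minimum of one. Use 0.6 μm until you have an electron microscopy value, which puts the boundary between one and two near 0.9 μm.
3. Look over bent particles and any scoring three or more.
4. Convert intensities to transporters, total them for each cell, and divide by that cell's total stack score.

Labs do not all see the same pairing, so test it in your bovine cells. Resolve a subset by super-resolution, and see whether double-length particles are about twice as bright. If they aren't, present the size classes separately. Publish your observed paired fraction with the copy number.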